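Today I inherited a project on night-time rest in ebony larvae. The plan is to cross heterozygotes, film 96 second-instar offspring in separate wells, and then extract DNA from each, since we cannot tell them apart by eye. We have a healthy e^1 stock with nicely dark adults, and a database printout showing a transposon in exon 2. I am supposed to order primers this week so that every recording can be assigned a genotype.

The allele has to be settled before I cross anything. Dark cuticle does not prove the printout right, and e^1 can amplify at wild-type size across that site. I would then call everything wild type and be wrong for about three quarters of the larvae. A transposon primer would at best make homozygotes look heterozygous. Experience varies between labs, so I will try flanking primers on our dark adults.

Since we only need loss of function, I will order e^11. It lacks about 500 bp and has no detectable Ebony protein. Its mRNA can be elevated, so any expression check should be a western blot.

I will find the deletion with overlapping amplicons, sequence the short product, and put primers outside both breakpoints. An 1,100 bp wild-type product should shrink to about 600 bp. Known heterozygotes must show both bands from single-larva extracts, and offspring should approach 1:2:1.

The two alleles may affect sleep differently, so I will outcross to our controls for about six generations and confirm any key phenotype by RNAi.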